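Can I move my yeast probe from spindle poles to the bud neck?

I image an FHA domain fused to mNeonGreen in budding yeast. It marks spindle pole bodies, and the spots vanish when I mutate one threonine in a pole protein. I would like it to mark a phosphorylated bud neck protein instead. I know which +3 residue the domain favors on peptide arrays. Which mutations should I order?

Best answer: The usual move is to exchange the +3 residues, but that assumes peptide preference decides between whole proteins. Your poles may stay lit and the neck dark, even with a longer swap. Use it as a diagnostic, verifying phosphorylation of both chimeras.

Look hardest for a second contact. Model the probe with each complete phosphoprotein, comparing interfaces and predicted aligned errors, since overall scores may be similar. Where only the pole protein touches the probe outside the motif, order mutations on each partner. Image them separately and together. Weaker spots support the contact, provided phosphorylation and probe levels hold steady and nothing aggregates.

Also test FHA domains with different preferences. If they all need that pole threonine, its abundance or exposure may explain the choice.

You could then graft surface and motif together, or screen other domains, in your pole threonine mutant. Require neck signal to depend on its kinase and threonine. Neither route is proven, and the reasoning rests on limited bacterial evidence, so these controls must decide it for yeast.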